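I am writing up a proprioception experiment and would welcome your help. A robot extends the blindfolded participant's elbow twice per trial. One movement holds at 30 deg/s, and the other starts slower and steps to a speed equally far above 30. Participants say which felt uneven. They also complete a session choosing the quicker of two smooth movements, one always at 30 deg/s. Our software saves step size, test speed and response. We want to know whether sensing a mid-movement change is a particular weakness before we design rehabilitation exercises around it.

Halve each saved low-to-high step before fitting anything. That gives d, the amount by which the uneven movement finishes above 30 deg/s. Fit accuracy against d, fit the smooth session against Δ = test speed − 30, and compare d/30 with Δ/30 at a common accuracy.

The reason is that participants can answer by feeling which movement finished quicker, without sensing the transition. On your software's scale, a person with no special weakness would seem around 1.4 to 2 times less sensitive, and worse still if you divided by the slow initial speed. Present unhalved steps only as a labelled additional result.

Next, obtain a confidence interval for the within-person ratio d/Δ. Under independent Gaussian noise, expect 1 from comparing finishing speeds and 0.71 from comparing each movement's internal change. Suspect a particular weakness if the interval lies above 1.

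Similar thresholds will not reveal what people attended to. If your exercises target the transition itself, retest with base speeds varied enough between movements that neither starts nor finishes give away the answer.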